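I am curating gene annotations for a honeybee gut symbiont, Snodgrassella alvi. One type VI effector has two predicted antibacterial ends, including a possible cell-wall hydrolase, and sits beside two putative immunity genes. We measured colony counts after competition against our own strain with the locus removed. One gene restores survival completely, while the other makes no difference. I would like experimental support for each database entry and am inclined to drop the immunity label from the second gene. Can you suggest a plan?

Test that gene in a susceptible second species, using an attacker cleared of its other antibacterial effectors. An immunity gene only shows protection when its partner domain harms the prey. Snodgrassella might withstand the delivered hydrolase even with the locus removed, making a real immunity gene look useless. How often this happens is unknown, and direct evidence is scarce, so check it in your own system.

Choose the prey by expressing each end separately in it. Laboratory E. coli is a reasonable candidate. Direct the hydrolase to the periplasm with a signal peptide, and include the secretion domain alone as a control. This tests susceptibility, while delivery still needs a competition.

To prepare the attacker, compare wild-type and secretion-deficient secretomes and list its effectors. Any of them could kill foreign prey and obscure your result. Remove them all, including the one you are annotating, but leave structural and immunity genes intact. Check that Hcp secretion persists and killing falls to the secretion-deficient level. Look for another effector if killing remains, and switch to catalytic inactivation if secretion suffers.

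Supply this attacker with empty vector, the complete effector or either single-ended truncation retaining the entire secretion domain. Confirm export of each construct and restored killing by the complete protein, alongside a secretion-deficient control.

Now make four derivatives each of the foreign prey and your locus deletion, carrying empty vector, one candidate, the other or both. Begin with four attackers per prey cell and four hours on agar, adjusting until the complete effector and empty vector are clearly distinguishable. Analyze log counts separately for each species.

Annotate a pair when one gene blocks a truncation and the other does not. Where both ends are active, only both genes together should block the complete effector. Record killing confined to foreign prey as prey-dependent. If an end kills neither species, leave its annotation open while you try other prey or conditions.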